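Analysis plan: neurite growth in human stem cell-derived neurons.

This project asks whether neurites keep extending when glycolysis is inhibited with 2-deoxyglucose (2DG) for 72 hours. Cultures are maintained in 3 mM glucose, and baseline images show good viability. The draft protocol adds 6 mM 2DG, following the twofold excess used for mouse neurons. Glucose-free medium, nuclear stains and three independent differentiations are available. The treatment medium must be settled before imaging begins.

We will select the medium by absolute concentrations. At a constant 1:2 ratio, neuronal death can rise as glucose falls, even though less 2DG is present. Good viability in 3 mM glucose therefore does not validate 3/6 mM, and dying cells could be mistaken for slowly growing ones.

1. We will culture cells in 10, 5, 3 and 1 mM glucose alone for 72 hours. This identifies harm from low glucose itself at every level to be paired with inhibitor.

2. The deciding experiment will test glucose/2DG at 10/20, 5/10, 3/6 and 1/2 mM. Each control will contain the same glucose, with mannitol in place of 2DG. We expect survival to worsen down the series. Density, medium volume, glial content and alternative fuels will match the imaging experiment.

3. At 48 and 72 hours, we will calculate death as propidium iodide-positive nuclei divided by Hoechst-positive nuclei. Within each differentiation, we will subtract the matched control value, then report the mean difference and its uncertainty across differentiations.

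4. A mixture without excess death will be followed to 96 hours to confirm a margin. If cells die, we will raise glucose. Diluting both sugars would probably make matters worse.

5. We will verify inhibition in that exact mixture by looking for a lower NADH/NAD+ ratio than in its control after about two hours. Effective inhibition need not kill cells. Imaging will start only once both the survival and inhibition checks are passed.

The 10/20 mM starting point can leave mouse hippocampal neurons at control survival, but it is not established for human cells. Even in mice, the evidence is limited and supports a direction more than a cutoff. Our own titration will therefore decide, and we will repeat it if culture conditions change.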